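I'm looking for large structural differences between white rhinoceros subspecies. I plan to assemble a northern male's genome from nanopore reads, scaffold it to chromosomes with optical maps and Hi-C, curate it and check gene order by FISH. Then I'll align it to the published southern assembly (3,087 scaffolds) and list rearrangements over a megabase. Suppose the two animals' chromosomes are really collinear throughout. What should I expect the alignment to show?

I first ask whether preparation could rearrange the northern sequence. Extraction shears DNA, adapter ligation occasionally joins unrelated fragments, optical map labelling can miss sites, and Hi-C ligation deliberately joins distant pieces. These errors would need to recur at one position and survive independent methods to create a megabase rearrangement, which seems unlikely after curation and FISH.

The southern assembly gets none of those checks. In a fragmented draft, scaffolding can bridge the wrong copies of a repeat or flip a block, and mate-pair libraries, if used, contribute ligation chimeras of their own. Fragmentation alone only interrupts alignments, but a wrong join looks like a translocation or inversion. Would the size cutoff remove these? Roughly 2.5 gigabases in 3,087 scaffolds averages under a megabase, but most sequence typically sits in much longer scaffolds. Those contain many thousands of joins, so even one bad join per thousand could populate my list, when the true count is zero.

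I would therefore expect mostly long collinear blocks, with some convincing but false inversions and translocations, perhaps a handful to a few dozen as a rough guess. Northern FISH would confirm the northern order without showing that the southern animal differs. I would disregard breaks at scaffold ends, check whether internal breakpoints fall at southern gaps or repeats, and test each candidate with southern long reads, optical maps, Hi-C or FISH before calling it a subspecies difference.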